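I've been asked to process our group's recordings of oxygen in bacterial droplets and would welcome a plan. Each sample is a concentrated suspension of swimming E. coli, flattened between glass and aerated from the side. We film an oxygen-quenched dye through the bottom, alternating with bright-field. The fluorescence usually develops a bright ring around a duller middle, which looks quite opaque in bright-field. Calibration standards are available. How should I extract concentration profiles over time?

The dull middle inside a bright ring is the giveaway. Read literally, it means oxygen rises again towards the centre, although none enters through glass. More likely, anoxic cells have stopped swimming and carpeted the bottom, blocking some fluorescence. Even density-matched standards miss this, because their cells are mixed through the depth.

Use bright-field to draw the opaque region's border afresh at each time point, and inspect a sample at high power to establish that those cells are motionless. Shade this area as "anoxic, inferred" and leave its intensities unconverted. Frames with no such region can be used in full.

For the surrounding motile zone, remove background and bin by distance from the air. With linear quenching, fractional saturation equals (F₀/F − 1)/(F₀ − 1), where F and F₀ are the sample and anoxic signals divided by the air-saturated one. Treat the packed outermost band cautiously, and do not pin it to saturation.

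Finally, check that each profile reaches roughly zero at your border, since that supports the label you gave the centre.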